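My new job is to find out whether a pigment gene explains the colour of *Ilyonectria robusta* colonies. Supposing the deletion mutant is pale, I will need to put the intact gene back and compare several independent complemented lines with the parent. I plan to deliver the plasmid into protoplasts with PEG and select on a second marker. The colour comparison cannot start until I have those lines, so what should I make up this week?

Most people would reach for STC (sugar, Tris and calcium buffer) made with sorbitol or sucrose. At 200 g/L, either gives few or no transformants in this species, leaving me nothing to compare. Mannitol at that weight gives roughly 10–40 per 10 µg of plasmid, provided the PEG4000 is at 40%. My bet is that it beats sorbitol through some property of the sugar itself, as their molarities match. I will put 200 g/L mannitol in both the STC and the 40% PEG4000, and recover the cells in mannitol medium.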